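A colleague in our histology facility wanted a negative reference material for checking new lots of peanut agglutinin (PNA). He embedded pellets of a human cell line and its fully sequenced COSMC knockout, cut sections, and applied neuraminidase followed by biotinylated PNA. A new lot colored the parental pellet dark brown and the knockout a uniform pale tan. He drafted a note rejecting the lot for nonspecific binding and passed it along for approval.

The rejection should wait, because the lectin may be correctly detecting Core 1. Human cells have a COSMC homolog, COSMC2, that was long taken for a pseudogene but seems to sustain a little activity of the Core 1 synthase, C1GALT1. A perfect COSMC genotype therefore cannot certify a negative reference. Support for this comes from lectin staining and may not extend to every line, so he needs to check his own material.

The most useful addition is a C1GALT1 knockout pellet from the same line. He should process all three pellets together, with identical neuraminidase treatment and enough development time to reveal weak color. No-lectin and galactose-competition sections belong in the run, although competition establishes only that binding involves carbohydrate.

If both knockouts are equally tan, the color is unrelated to Core 1. If the COSMC knockout is darker, the excess probably reflects real Core 1 and is no reason to reject the lot. In either case, the C1GALT1 knockout should become the facility's negative reference.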